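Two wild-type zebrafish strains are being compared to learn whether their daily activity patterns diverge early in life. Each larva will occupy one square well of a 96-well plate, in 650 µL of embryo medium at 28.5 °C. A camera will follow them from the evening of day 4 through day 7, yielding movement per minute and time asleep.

Each trace arises from pixel changes as a larva swims, so it reflects the animal, its medium and the optical path.

Consider the medium first. A salt amount m in volume V has concentration C = m/V. Evaporating a fraction f leaves m unchanged, giving C/(1 − f). If 650 µL fell to 520 µL, concentration would rise by 25%. Daily refilling restores V, but produces a repeating slow rise and sharp fall in salinity, plus a disturbance.

Removing that cycle requires keeping f near zero. Therefore, fill wells to the rim, dry the rims, press clear qPCR adhesive film around each well, and leave it closed throughout. Oxygen seems an obstacle, yet larvae tolerate this from days 4 to 7. Their behavior is reportedly stronger too, although that benefit is unquantified and its link to salinity untested.

Film also changes the optical path. Calibrate movement thresholds with it on, in light and darkness. Exclude wells showing bubbles at either end of the run, or leaks, and load spares to compensate. Before comparing strains, verify that daytime activity in your reference strain stays high through day 7.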